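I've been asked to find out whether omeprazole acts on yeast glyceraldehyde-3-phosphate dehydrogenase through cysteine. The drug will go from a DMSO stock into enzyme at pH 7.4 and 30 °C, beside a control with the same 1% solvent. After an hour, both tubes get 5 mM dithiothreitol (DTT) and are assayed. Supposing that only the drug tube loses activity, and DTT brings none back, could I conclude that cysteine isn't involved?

Solvent damage is the obvious worry, but the matched control covers that.

I'm less comfortable that my test recognises just one kind of bond, and that I expect that bond because of chemistry learned under other conditions. A compound that misses its usual activation may still reach the same target by another route. The product can then survive a treatment that undoes the familiar one.

Omeprazole forms DTT-cleavable disulfides after activation by stomach acid, and mine will never meet acid. If it attaches to cysteine in some other way, I'll get a false negative and go hunting for a binding site that doesn't exist.

With Giardia triosephosphate isomerase, unacidified omeprazole does form cysteine adducts that resist reduction, probably thioethers at benzimidazole carbon 2. DTT stops further inactivation but returns neither activity nor free thiols. For my yeast enzyme that's only a suspicion, but it's enough to forbid the conclusion.

So I'll count thiols before and after 15 minutes with 5 mM DTT, centrifuging, desalting and remeasuring protein before using Ellman's reagent in SDS. I'll also run acid-activated drug at the same final pH, where I'd expect disulfides and recovery. If the unacidified drug leaves both thiols and activity below the control after DTT, I'll suspect a resistant cysteine adduct and look for it by tandem mass spectrometry of the reduced protein.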